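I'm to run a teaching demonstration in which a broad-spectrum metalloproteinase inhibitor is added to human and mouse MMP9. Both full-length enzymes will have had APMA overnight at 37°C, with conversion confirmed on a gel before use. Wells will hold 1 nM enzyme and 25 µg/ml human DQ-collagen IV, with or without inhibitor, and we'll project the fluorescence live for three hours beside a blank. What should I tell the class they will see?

Anyone would first ask whether the enzymes are still in their latent form, but the gel will have settled that before we begin.

I'm less comfortable about promising the same display from two species on one substrate. Being activated doesn't mean that an enzyme will cut everything its counterpart cuts. Wherever the uninhibited reaction is silent, adding a blocker changes nothing visible, however well it binds.

For the human enzyme, I can promise a rising line that the inhibitor pulls down. For mouse, I expect both lines to stay with the blank, because at this concentration it reportedly doesn't digest human DQ-collagen IV detectably, even when active. I couldn't have deduced that, since the reason is unknown, and the support is slight enough that I'll rehearse it. Students seeing two overlapping lines might decide that the drug doesn't work on the mouse enzyme.

I'll tell them that human and mouse MMP9 can't stand in for each other on this collagen, and that the mouse wells should say nothing about inhibition. For the real comparison, I'll set up 25 µg/ml DQ-gelatin with 0.25 nM human or 1 nM mouse enzyme and read for 30 minutes. Both uninhibited traces should climb clear of the blank, and once they do, we can calculate percent inhibition from the blank-subtracted signals.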